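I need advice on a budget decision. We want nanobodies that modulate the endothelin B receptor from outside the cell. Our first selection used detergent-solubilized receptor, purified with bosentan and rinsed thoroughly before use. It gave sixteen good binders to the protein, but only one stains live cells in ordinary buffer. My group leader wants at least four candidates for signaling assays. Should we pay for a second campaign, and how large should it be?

Hold the order, because you may already own more candidates. Clones selected on rinsed receptor can require a bound drug to recognize cells, so ordinary buffer can undercount them. Rescreen all sixteen with vehicle, bosentan (no analog), an agonist, and two unrelated antagonists. Keep each ligand at about 100 times its Kd or more from preincubation through readout, and give receptor-negative controls the same treatment. Confirm drug-dependent hits by titration with and without drug, then assay their function with it present. Recovery is not guaranteed, so size any new campaign to the shortfall that remains.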